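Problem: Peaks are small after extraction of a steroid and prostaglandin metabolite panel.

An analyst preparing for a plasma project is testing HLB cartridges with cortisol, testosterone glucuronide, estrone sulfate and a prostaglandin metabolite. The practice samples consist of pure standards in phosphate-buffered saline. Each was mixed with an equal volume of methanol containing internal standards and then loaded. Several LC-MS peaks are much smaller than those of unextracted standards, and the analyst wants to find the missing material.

In plasma, many steroids travel bound to proteins and can be lost with them during precipitation. The remedy there is to digest beforehand with about 0.4 mg/mL proteinase K and 5 mM CaCl2 for 15 minutes at 37 °C. These practice samples, though, were made in saline. They contain no binding protein and produce no protein pellet, so digestion has nothing to release.

Troubleshoot the cartridge in the ordinary way. The likeliest fault is the load, because 50% methanol can carry polar analytes straight through HLB.

1. Repeat the extraction unchanged, keeping the flow-through, each wash and the eluate. Analyze them in matched solvent and account for their volumes. Analyte in the flow-through indicates poor retention.
2. Prepare another sample and dilute the methanolic mixture with an equal volume of water. Bringing methanol down to about 25% is the change most likely to help.
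3. Condition about 10 mg of HLB with 500 µL of methanol followed by 500 µL of water, and apply the sample slowly.
4. Pass through 500 µL of water and then 500 µL of 5% acetonitrile. If analyte appears in these washes, check how the solutions were made.
5. Collect the analytes in 500 µL of acetonitrile. Collect a second portion separately to reveal incomplete elution.
6. Extract blank saline in parallel and spike its eluate with the same amount of analyte. Bring both extracts to the same solvent and volume.
7. Calculate percent recovery as 100 times the extracted sample's raw area divided by that of the spiked eluate. Avoid internal standard ratios, since the standards escape along with the analytes.

If recovery is satisfactory after dilution, the cartridge procedure needs no further change. Assess recovery afresh when the project moves to real plasma, because saline cannot reveal losses caused by protein binding.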